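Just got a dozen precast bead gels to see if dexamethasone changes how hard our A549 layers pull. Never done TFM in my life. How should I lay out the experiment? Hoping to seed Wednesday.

I'd use two gels for practice, nine for three independent runs, and keep one spare. Each run gets vehicle, 100 nM dexamethasone and 1 µM dexamethasone for 24 hours, with solvent matched at 0.1% or less.

Before Wednesday, check the stiffness (around 5 to 10 kPa is reasonable) and whether the gels need collagen coating. Seed just the practice pair, at about 75,000 cells/cm². Treat Thursday or Friday once fully closed, image a day later, and analyse them before committing the rest. Keep that timing fixed afterwards, record coverage and count nuclei, because dexamethasone can slow A549 growth and crowding itself changes traction. Charcoal-stripped serum reduces background steroids if you have it.

Report the result as applying to closed layers. In some epithelia, control traction falls enough at closure to reverse a drug comparison. If growing layers matter too, check yours by dropping the 1 µM dose and running vehicle and drug at both about 80% and full coverage. Three runs would need two extra gels.

Image cells and the top bead layer at six to eight saved positions per gel, at 20x and 37 °C. Then add SDS to about 0.5% without nudging the dish and reimage. You need this relaxed reference to calculate anything. On one practice gel, first give 10 µM Y-27632 for 30 minutes to confirm you can detect relaxation, and take the reference twice to measure noise.

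Use Fiji's PIV and FTTC plugins with your actual stiffness and pixel size and identical settings throughout. Average RMS traction per gel and compare within each run. If the practice layers peel or barely move the beads, fix the coating or go softer, respectively.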